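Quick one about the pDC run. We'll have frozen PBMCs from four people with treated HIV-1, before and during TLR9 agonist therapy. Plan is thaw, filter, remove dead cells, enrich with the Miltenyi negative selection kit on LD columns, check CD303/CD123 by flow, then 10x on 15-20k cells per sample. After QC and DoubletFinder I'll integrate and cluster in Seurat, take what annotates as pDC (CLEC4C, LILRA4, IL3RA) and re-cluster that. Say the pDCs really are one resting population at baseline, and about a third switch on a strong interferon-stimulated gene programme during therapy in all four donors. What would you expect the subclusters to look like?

Magnetic depletion leaves some NK and T cells, which could suggest a cytotoxic pDC subset. Their transcriptomes differ so much from pDCs, however, that initial clustering should remove nearly all of them. Residual doublets would form a small group carrying CD3D or NKG7. GZMB alone is uninformative because pDCs normally express it.

Thawing, dead-cell removal and columns can induce stress genes and lose activated cells, while DNA from dying cells could stimulate TLR9. Brief, cold handling leaves little time for an interferon response, and both timepoints share it. Anti-CD303 can suppress interferon production, but touches only the flow aliquot. These effects might shift proportions but are unlikely to erase a strong programme.

Integration could blend a therapy-specific state into baseline cells, although a strong programme in a third of cells should remain evident, and unintegrated pDCs provide a check.

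Two main subclusters are therefore expected, both retaining pDC identity. A resting cluster should contain nearly all baseline cells and about two thirds of on-therapy cells. The other, high in ISG15, MX1, IFIT1 and IFI44L, should contain roughly a third of on-therapy cells from all four donors and few baseline cells, possibly with a gradient connecting the two.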